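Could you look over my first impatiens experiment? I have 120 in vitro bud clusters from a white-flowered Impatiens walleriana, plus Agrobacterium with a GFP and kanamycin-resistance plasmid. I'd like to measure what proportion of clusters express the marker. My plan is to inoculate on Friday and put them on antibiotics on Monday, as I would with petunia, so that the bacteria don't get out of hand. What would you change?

Move the Monday transfer to Thursday. Six days of co-culture gets GFP expression in roughly 30% of these clusters, so you could expect a few dozen positives. Your three days appears to give only a few fluorescent shoots, and one or two days gives no expression at all. The petunia schedule would badly undersell your material.

On Friday, soak 5 mm clusters for 30 minutes in bacteria at an OD600 of 0.5. Use half-strength MS containing 30 g/L sucrose and 0.2 mM acetosyringone at pH 5.4. Draw off the suspension, then arrange the tissue in 100 mm dishes holding no agar, just filter paper moistened with 40 µL of that medium. Incubate in the dark at 24°C.

Overgrowth is a reasonable worry. This arrangement appears to hold the bacteria in check, but look in on the dishes for that and for drying.

On Thursday, switch to shoot induction medium containing carbenicillin at 250 mg/L and kanamycin at 50 mg/L, and go on to score fluorescent clusters against all 120 you began with.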